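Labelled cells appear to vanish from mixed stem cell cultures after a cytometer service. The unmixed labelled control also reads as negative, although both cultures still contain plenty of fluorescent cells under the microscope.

The cytometer is most likely no longer detecting your label, since a pure labelled control that glows under the microscope should read positive. The service may have reset detector voltages or channel assignments, left a filter in the wrong slot, or disturbed the laser alignment or delay.

The quickest test is to run multicolour QC beads, followed by fresh unlabelled and labelled cells, with compensation off and every fluorescence channel displayed. If the beads match their pre-service values, suspect your template. Confirm that the scatter gate still contains the cells, select the correct channel, and adjust its voltage until the unlabelled cells sit low but on scale. Then redraw the gates and redo any compensation.

If the beads are dim in just one channel, or the signal turns up in another, compare the filters and mirrors with the old configuration. GFP normally needs 488 nm excitation and about a 530/30 filter, while mCherry needs 561 nm and about 610/20. If every channel on one laser is weak, check that the laser is on, rerun the delay calibration, and call the engineer back if it still fails.

Meanwhile, use another cytometer or count from microscope images. Keep the affected files, because a gating or compensation error can be corrected afterwards, and resume once a known 50:50 mixture reads correctly.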